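To learn whether a missing signal explains failed embryo implantation, researchers supply it and look for rescue. In mutant mice with deficient uterine glands and a weak progesterone response, the signal LIF can fail on the normal day because the uterus becomes receptive late. Given later, it works. A timetable taken from normal cases can thus disguise a postponement as an impossibility.

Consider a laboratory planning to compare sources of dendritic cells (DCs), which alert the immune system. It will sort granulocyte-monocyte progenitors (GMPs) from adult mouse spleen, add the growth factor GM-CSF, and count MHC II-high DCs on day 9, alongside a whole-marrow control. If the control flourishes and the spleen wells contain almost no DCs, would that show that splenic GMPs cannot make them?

The appointment here is set by the control, and success in a fast control says nothing about how long another sample needs. Whole marrow stands where the normal uterus stood, and the sorted progenitors may be the late one. The laboratory risks announcing an inability that is only a delay. Unlike the LIF dose, though, the growth factor is supplied throughout, so it is the counting that must move.

Within mouse marrow, DCs from monocyte-dendritic cell progenitors peak by about day 7. Those from GMPs peak after the second week, and mostly bear the surface protein CD32b. Whether splenic GMPs keep the same pace needs checking. The laboratory should budget three weeks, replace half the medium twice weekly, and count DCs on days 7, 14, 17 and 21, with marrow GMPs alongside as the slow positive control.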